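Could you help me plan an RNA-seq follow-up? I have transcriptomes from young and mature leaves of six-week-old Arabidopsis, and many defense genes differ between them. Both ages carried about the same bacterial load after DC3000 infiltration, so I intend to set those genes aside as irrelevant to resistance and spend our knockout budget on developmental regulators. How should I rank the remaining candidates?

Keep the defense genes for now, because your reason for dropping them is untested. DC3000 can multiply equally at both ages even when mature leaves are more resistant. Its coronatine probably erases their advantage by dampening salicylic acid responses within the leaf.

Before ordering lines, infiltrate both ages with an existing coronatine-deficient strain and its parent, separately, at OD600 0.0002 in 10 mM MgCl₂. Use the same plants for both ages, choosing young leaves that are still dividing. Verify equal starting loads, count at 48 hours, and run three independent experiments. For each strain, subtract the mature mean log₁₀ CFU/cm² from the young mean, attach a confidence interval, and test the age × strain interaction. Findings vary among laboratories, so let your own comparison decide.

If only the mutant grows better in young leaves, prioritize defense genes expressed more highly in mature ones, and screen the knockouts with that mutant. A wild-type screen could miss their contribution. If both intervals sit tightly around zero, your developmental shortlist becomes easier to justify.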